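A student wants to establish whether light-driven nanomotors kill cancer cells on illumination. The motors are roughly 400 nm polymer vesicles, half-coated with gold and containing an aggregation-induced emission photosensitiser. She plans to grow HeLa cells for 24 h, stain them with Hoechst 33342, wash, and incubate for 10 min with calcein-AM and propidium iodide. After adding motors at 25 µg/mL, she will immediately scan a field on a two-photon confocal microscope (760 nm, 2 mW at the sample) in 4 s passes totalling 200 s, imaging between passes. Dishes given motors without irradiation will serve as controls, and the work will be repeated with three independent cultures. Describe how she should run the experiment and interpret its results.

The unirradiated dishes test dark toxicity, leaving the question of whether scanning alone could kill. Light at 760 nm excites Hoechst and endogenous chromophores by two-photon absorption, and each cell receives 50 passes. However, 2 mW is at the low end of live-cell two-photon imaging, water heating is negligible, and damage rises steeply with power. To mimic the motors, scanning would have to rupture membranes within about three minutes. Subtle stress or DNA damage is plausible, but such rapid rupture is unlikely at ordinary zoom. A motor-free stained field scanned identically checks this in minutes.

The readout also needs care. Calcein can bleach or be oxidised, so fading green fluorescence alone does not establish death. Heated gold can also open transient pores that admit some propidium iodide. Strong, persistent nuclear staining with blebbing is much harder to explain this way, and can be distinguished from particle fluorescence by its overlap with Hoechst.

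She should run the experiment essentially as planned, keeping propidium iodide in the medium, fixing zoom and dwell time, and using minimal imaging light. She should scan a motor-free field in each culture, score the fraction of nuclei turning positive over time, and revisit fields after roughly an hour to confirm that damage persists. Cells given only laser or only motors will most likely remain calcein-positive and exclude propidium iodide. Calcein loss and nuclear staining confined to irradiated fields containing motors would then establish light-triggered killing. It would not show whether propulsion, heat or reactive oxygen was responsible, and a negative result at 200 s would not exclude delayed death.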